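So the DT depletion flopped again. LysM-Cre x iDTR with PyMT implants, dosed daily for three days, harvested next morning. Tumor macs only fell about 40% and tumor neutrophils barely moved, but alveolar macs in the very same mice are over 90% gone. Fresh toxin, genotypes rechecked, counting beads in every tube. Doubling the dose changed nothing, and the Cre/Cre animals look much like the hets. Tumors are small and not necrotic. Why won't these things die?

Many probably never switched on DTR. LysM-Cre can recombine nearly all alveolar macrophages yet appear to miss most neutrophils and about half the macrophages in mammary tumors, even with two copies. Cells without the receptor survive any dose, which fits your lung result, dose doubling and Cre/Cre animals. This varies between models, so confirm it in yours.

They may also be dying and being replaced. Alveolar macrophages are long-lived, whereas tumors continually recruit monocytes and neutrophils. Neutrophils are notoriously hard to deplete in this cross.

To separate escape from replacement, stain for DTR (human HB-EGF) in blood and tumor from untreated mice, with alveolar macrophages and Cre-negative cells as controls. Check that the epitope survives digestion, or test STOP cassette excision by qPCR on sorted cells. If most are positive, pulse EdU a day before one DT dose and harvest at about 12, 24 and 48 hours. A dip followed by labeled arrivals means replacement, while DTR-negative survivors without a dip mean escape. Persistent DTR-positive cells suggest poor access or resistance.

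For the next real experiment, I'd change tools. Try anti-CSF1R for one to two weeks for macrophages, adding CCR2 blockade if recruitment dominates. For neutrophils, use MRP8-Cre x iDTR, after checking its DTR expression in tumors, or anti-Ly6G with an anti-rat kappa secondary. Verify antibody depletion with intracellular Ly6G, because surface masking can look like success.

First, though, reopen your flow files. A shift toward Ly6C-high, F4/80-low cells after DT would suggest that replacement contributes, without costing another mouse.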